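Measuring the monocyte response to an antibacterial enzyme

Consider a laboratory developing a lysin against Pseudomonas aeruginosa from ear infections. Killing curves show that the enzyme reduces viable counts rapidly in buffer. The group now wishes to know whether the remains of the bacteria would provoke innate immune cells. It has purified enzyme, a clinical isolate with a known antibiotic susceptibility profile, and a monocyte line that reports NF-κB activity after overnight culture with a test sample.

Keep the main sample unfiltered, and establish its sterility by plating. Because live bacteria can kill monocytes, it is tempting to pass everything through a 0.22 µm membrane, but doing so can reduce a severalfold response to background. Cationic lysins are thought to bind bacterial debris into aggregates, which even a low-binding membrane would retain by size.

Begin with a pilot to find a dose and exposure that leave no colonies, and treat washed bacteria accordingly in endotoxin-free buffer. Reserve some whole lysate, since aggregates may also sediment. If supernatant is required, spin briefly and record the conditions. Five minutes at 6,000 × g is a reasonable, though unvalidated, starting point. Filter one matched portion for comparison.

Plate 100 µL of every fraction with residual lysin neutralized, and incubate at 37°C at least overnight. Accept only blank plates, which indicate fewer than about 10 CFU/mL. Growth calls for stronger treatment or a smaller inoculum.

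Resuspend the fractions and add 20 µL to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate. Culture for 20 hours with antibiotics active against the isolate. Include buffer, enzyme alone, known agonists and filtrate from untreated culture. A strong response to that last control does not show that lysate can safely be filtered, because its contents never met the lysin. Sonicated bacteria with and without enzyme can expose masking if they too plate clean. Measure monocyte viability, as toxicity also depresses the signal.

Divide each signal by the vehicle signal. Where responses are linear and the unfiltered one is clearly above baseline, the proportion lost is (unfiltered fold − filtered fold)/(unfiltered fold − 1). Compare whole lysate with supernatant likewise, and rely on the less processed fraction whenever activity is lost. If survivors make filtration unavoidable, state that total activity may be underestimated.

The evidence for this loss is narrow, and trapping has not been shown directly, so make the comparison for each new enzyme.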